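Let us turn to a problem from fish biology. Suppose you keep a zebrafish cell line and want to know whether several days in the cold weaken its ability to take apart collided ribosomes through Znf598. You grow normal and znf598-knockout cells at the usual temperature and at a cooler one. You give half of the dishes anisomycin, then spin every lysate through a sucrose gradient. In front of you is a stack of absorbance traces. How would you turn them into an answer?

Most people would first measure halfmers, since splitting can leave a 40S behind. Yet human cells lacking ZNF598 still form them under anisomycin, so they can hide lost activity. What the knockout suppresses is the movement of polysomes into both 60S and 80S. Measure those three as fractions of total ribosomal absorbance, and subtract the untreated values. At each temperature, subtract the knockout's change too. Then calculate percentage inhibition as 100 × (1 − cold/usual), averaging the regions that clearly separate your controls. Fish may differ, so verify the pattern in your knockout.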